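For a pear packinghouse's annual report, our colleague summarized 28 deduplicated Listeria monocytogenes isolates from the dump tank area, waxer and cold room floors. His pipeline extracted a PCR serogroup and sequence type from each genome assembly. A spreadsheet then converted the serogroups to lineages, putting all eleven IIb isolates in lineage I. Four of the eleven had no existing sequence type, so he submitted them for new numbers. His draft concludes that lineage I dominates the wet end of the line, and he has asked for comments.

Reassign the four new sequence types (STs) from their sequences before drawing that conclusion. The IIb call rests on ORF2819, which occurs in some lineage III strains as well as in lineage I. Lineage III can make up a sizable share of a packinghouse's isolates, although this varies widely between facilities. Each such strain called IIb is wrongly added to lineage I by the spreadsheet. Rerunning the pipeline or confirming by bench PCR would just detect the same marker again.

The revision should go as follows.

1. Keep the known lineage for every established ST. These isolates need no further analysis.
2. Label the four new ones "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)" while the work is pending.
3. Compare each new seven-gene profile with the database. If it shares six alleles with a member of an established clonal complex, it joins that complex and normally has the same lineage. If it is at least two loci away from every known ST, it is a singleton and must be placed on a tree.
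4. Call core-genome MLST alleles from the existing assemblies and build a neighbor-joining tree from the allele differences. Include references from all four lineages, since an isolate cannot cluster with a lineage that is missing. Concatenated, aligned MLST sequences would serve for any isolate lacking a usable assembly.
5. Assign a lineage only where clustering is clear. If a seven-gene placement is weak or its loci conflict, obtain a good genome first.
6. Compare the assignments with the serogroups. Where they disagree, follow the tree, keep IIb in its own column, and infer no serotype. Then recalculate the totals.

The draft's conclusion may survive, since IIb usually does mean lineage I and a new ST proves nothing alone. Evidence on how often the mismatch occurs is too thin to supply a correction factor, so these four need individual checks.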